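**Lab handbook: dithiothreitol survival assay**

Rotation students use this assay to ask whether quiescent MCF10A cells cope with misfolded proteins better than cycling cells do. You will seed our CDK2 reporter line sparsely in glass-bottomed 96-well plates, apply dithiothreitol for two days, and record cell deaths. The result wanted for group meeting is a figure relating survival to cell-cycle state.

1. Record CDK2 activity every 12 minutes, from a day before dosing until the end. Unfolded-protein stress rapidly turns many cycling MCF10A cells quiescent, so starting labels can hide protection.
2. Divide lineages into already quiescent, converting and persistently cycling. This keeps cells that have stopped out of the cycling group.
3. Run p21 knockouts alongside wild type, with drug and vehicle. Knockouts lack spontaneous quiescence, and genotype stays fixed during treatment.
4. Present three separate survival curves, because pooling obscures the persistent cyclers' poorer survival, and put the knockout comparison beside them.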